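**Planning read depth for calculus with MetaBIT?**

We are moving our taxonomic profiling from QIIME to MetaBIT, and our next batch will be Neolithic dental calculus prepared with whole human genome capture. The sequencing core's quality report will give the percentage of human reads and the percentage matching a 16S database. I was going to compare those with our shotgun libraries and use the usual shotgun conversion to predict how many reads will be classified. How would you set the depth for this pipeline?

Set it from the reads that actually get assigned in captured libraries. Your shotgun conversion is unsafe, and changing software does not fix it.

With QIIME closed-reference picking, calculus that has been through the capture workflow has roughly half the usual fraction of its apparent 16S reads assigned to OTUs. A drop in assignment appears with MetaBIT too, though you should measure its size in your own output. The core's report won't warn you, because the 16S percentage does not fall and captured calculus stays under 1% human.

The cause isn't known. The workflow combines hybridization, extra PCR and separate pooling, and the drop can't be pinned on any one of them. It is known after one MYbaits round on well-preserved samples, so don't assume the same for another protocol.

I would do the following.

1. Pick a few libraries and sequence each before and after capture.
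2. Randomly subsample each pair to the same raw read count. Use the same trimming, duplicate removal, database and MetaBIT settings.
3. Record unique apparent 16S reads from your screen and unique reads assigned by the profiler. You need counts, because relative abundances hide how many reads support them.
4. Express both per million reads sequenced, leaving duplicates in that total.
5. If assigned reads per million hold, keep your normal depth, even when they look low against the 16S count.
6. If they fall, you have lost usable data. Try more sequencing in proportion, such as 1.5 times the depth for two thirds of the yield, and check that unique assignments really increase.
7. Rarefy according to assigned counts and compare the pairs at equal depth. Broad phylum proportions should be similar, but inspect genera and species before relying on them.

If you can reserve uncaptured library for the whole batch, shotgun that for the microbes. If you can't, divide your required assigned count by the captured yield and order that many million reads.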